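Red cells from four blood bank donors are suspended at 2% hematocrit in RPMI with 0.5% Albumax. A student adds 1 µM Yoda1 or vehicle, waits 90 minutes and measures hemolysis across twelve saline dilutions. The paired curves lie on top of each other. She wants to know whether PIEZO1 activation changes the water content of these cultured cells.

Begin with why a cell bursts. If it holds N osmoles of solute, its water volume at tonicity T is approximately N/T. It lyses when that volume reaches a limit W. The tonicity giving half-maximal lysis is therefore C50 ≈ N/W, and at fixed W:

ΔC50 = C50(Yoda1) − C50(vehicle) ≈ ΔN/W.

Opening PIEZO1 thus moves the curve only after net solute has left. In saline containing 2 mM calcium, this dose achieves that within 30 minutes. In RPMI/Albumax it takes about 6 hours, probably because 0.42 mM calcium supports less Gardos channel activity. Overlap is expected through roughly 3 hours, so her 90-minute reading cannot answer the question.

She should incubate at 37 °C and sample at 0.5, 3, 6 and 24 hours, always against the same donor's vehicle. Four-parameter sigmoid fits give C50, and negative differences indicate dehydration. A parallel 30-minute treatment in the calcium saline tests the drug. Because evidence for the onset is limited, she should bracket it in a pilot and confirm late shifts by measuring pellet water.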